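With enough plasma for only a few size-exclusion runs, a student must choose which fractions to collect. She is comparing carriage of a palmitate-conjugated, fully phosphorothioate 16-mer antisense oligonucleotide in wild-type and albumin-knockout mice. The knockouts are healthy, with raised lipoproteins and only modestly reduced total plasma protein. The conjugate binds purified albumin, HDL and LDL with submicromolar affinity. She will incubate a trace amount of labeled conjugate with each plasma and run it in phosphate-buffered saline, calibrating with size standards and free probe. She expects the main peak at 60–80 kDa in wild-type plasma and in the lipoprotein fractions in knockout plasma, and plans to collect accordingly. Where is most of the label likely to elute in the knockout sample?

At trace concentration, your conjugate will divide among plasma components according to each one's concentration of binding sites divided by its dissociation constant. In wild-type plasma, several hundred micromolar albumin should dominate, as you expect.

Without albumin, could the label run free? Lipoprotein particles, mostly HDL in mice, should be present at tens of micromolar, far above your dissociation constants. Little should start out unbound, although dilution on the column could cause tailing.

That makes lipoproteins good acceptors, but your purified binding measurements leave out their competitors. Albumin normally supplies about half of plasma protein, so a modest fall in the total means other proteins have increased. Many abundant ones, including transferrin, hemopexin and alpha-1-antitrypsin, elute at or near albumin's position. Your conjugate offers them both a fatty chain and a phosphorothioate backbone, which binds proteins promiscuously.

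Could such weaker binders compete? For illustration, 20 µM lipoprotein with a dissociation constant of 0.5 µM gives a binding weight of 40, while 300 µM of other proteins at 3 µM gives 100. Those affinities are assumptions, and multiple sites per lipoprotein or faster dissociation from proteins during the run could reverse the balance. Still, quite ordinary affinities would keep most label on albumin-sized proteins. The 5–6 kDa conjugate would barely shift their elution, so your size standards could not distinguish them from albumin.

My expectation, with moderate confidence, is therefore that the largest share of knockout label will still elute around 60–80 kDa, with a larger minority in the lipoproteins, chiefly HDL. Collecting only the lipoprotein fractions risks discarding the main peak. Collect continuously from the void volume through the free-probe position for both genotypes, which costs extra tubes but no extra plasma.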